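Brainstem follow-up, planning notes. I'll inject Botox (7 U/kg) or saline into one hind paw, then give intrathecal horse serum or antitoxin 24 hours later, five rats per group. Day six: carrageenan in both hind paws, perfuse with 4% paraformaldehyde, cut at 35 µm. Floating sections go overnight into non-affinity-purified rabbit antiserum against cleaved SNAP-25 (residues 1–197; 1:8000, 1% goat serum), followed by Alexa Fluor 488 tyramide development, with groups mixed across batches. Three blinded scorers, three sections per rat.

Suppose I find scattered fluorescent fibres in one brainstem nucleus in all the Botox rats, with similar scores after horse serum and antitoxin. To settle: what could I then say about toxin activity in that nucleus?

Let's start with what this staining relies on. Cleavage-specific detection is easiest in heavily intoxicated tissue, where product is plentiful and the antibody needs only modest selectivity. Our brainstem offers little product amid abundant intact SNAP-25, so could crude antiserum plus tyramide manufacture fibres?

It would have to do so selectively. Intact SNAP-25 fills neuropil throughout the brainstem, so cross-reaction should give widespread staining, including in saline rats. Those rats share the carrageenan, serum treatments and staining batches. Scattered fibres in one nucleus, tracking Botox, would fit that artefact poorly.

Next, we should ask what the antitoxin tests. It neutralises extracellular toxin that it reaches, but cannot touch protease inside axons. Similar scores fit toxin staying within one neuron, for example a paw afferent projecting directly to the gracile nucleus. However, transfer before 24 hours or poor antitoxin access could look the same.

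Provided the saline sections lack these fibres, we can report toxin-cleaved SNAP-25 in that nucleus, which is good evidence of toxin proteolytic activity in neurons reaching it, with no detectable reduction by this antitoxin regimen. Axonal transport is the likeliest route, especially if labelling is ipsilateral. We would not have shown transfer between neurons or altered transmission there.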